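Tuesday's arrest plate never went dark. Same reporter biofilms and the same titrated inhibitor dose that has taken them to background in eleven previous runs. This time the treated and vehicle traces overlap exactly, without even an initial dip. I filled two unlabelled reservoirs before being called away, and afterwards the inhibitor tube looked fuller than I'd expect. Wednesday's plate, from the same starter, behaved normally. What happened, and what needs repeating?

The treated wells almost certainly got vehicle. Either the inhibitor never went into its reservoir, which fits the fuller tube, or you pipetted from the vehicle reservoir twice. A weak dose or tolerant biofilms would usually give at least a dip, and Wednesday's result argues against a problem with the starter or, if you used the same tube, the stock.

Repeat only Tuesday's plate, along with any downstream measurements that relied on those films being arrested. There's no need to retitrate, and Wednesday and the eleven earlier runs stand. Use a fresh starter if the repeat needs to be biologically independent of Wednesday's. Keep Tuesday's data, marked as excluded for a suspected dosing omission.

If you still have the plate and it's glowing, dose a few of the supposedly treated wells. A normal drop supports the explanation, though I wouldn't delay the repeat for it. Should a definitely dosed plate ever fail, make fresh stock and check the reader's well map.

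Next time, label the reservoirs before filling, and use a single-use inhibitor aliquot so the empty tube shows that it went in. If you're interrupted and unsure, discard and refill. Watch for the initial dip before walking away, while there's still time to rescue the run.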